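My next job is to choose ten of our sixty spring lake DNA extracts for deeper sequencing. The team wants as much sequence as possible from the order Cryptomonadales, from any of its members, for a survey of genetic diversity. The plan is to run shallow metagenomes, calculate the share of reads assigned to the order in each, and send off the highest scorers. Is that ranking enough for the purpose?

I would hesitate if these shares were meant to stand for photosynthetic cells. Spring samples can teem with plastid-free cells that take up a cryptophyte probe, and I couldn't rule out their reads landing among algal genera. That job would call for counts of cells with plastids.

Here, though, we want any member of the order. A colorless relative is as welcome as a pigmented one, so taxonomy is exactly the right filter. I will divide Cryptomonadales reads by total reads, sort the extracts, and submit the top ten.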